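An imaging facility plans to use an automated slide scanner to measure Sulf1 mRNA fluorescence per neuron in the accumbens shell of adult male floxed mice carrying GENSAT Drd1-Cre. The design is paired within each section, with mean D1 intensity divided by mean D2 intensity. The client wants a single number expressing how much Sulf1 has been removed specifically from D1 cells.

A population's measured intensity is background plus whatever remains of its normal signal: I = B + fS, where f is the fraction retained. The proposed ratio is thus (B₁ + f₁S₁)/(B₂ + f₂S₂). Its denominator is a normal reference only if f₂ = 1. In this cross, most shell D2 neurons lose detectable Sulf1 signal too, so the ratio understates the D1 loss and conceals the D2 loss.

Separating the terms takes outside references. Germline nulls give B, and Cre-negative mice give B + S. Hence, for each population:

f = (conditional − null)/(Cre-negative − null).

Process three mice per genotype together, measure blind, and require clear separation of controls from nulls. Selectivity means f₁ near zero and f₂ near one.

Would restricting deletion to adult D1 neurons be sure to restore selectivity? No. It might avoid developmental excision, but might not prevent downregulation, and neither cause is established. Try it, with fresh validation, if sorted D2-only cells show widespread excision and tail DNA shows no germline deletion. Meanwhile, report both fractions and withhold the D1-only label if both fall.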